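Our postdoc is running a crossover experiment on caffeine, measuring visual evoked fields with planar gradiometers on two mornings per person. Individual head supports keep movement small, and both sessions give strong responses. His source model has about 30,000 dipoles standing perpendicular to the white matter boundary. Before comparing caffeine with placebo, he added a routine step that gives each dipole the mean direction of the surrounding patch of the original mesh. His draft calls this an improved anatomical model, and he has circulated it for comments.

Patch averaging is a common response to mesh decimation, but on a white surface this dense its effect is too small to help. It moves orientations about 10°, while clean MEG recordings begin to distinguish them at around 15°. It also retains the assumption that columns leave the white matter at right angles.

He should instead aim each dipole at the corresponding point on the pial surface, a change of roughly 25°. To do so, he must keep the same vertices and triangles in both surfaces when decimating. For each white point w and pial point p, he should place the source at w, set its direction to (p − w)/‖p − w‖, and calculate new lead fields for both sessions.

The word "improved" then needs checking, since this recommendation rests on little data. He should invert each session with these directions and with the plain decimated normals, counting free energy differences above 3 and below −3 separately. He should also check whether peaks move, and use one orientation method for both caffeine and placebo.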